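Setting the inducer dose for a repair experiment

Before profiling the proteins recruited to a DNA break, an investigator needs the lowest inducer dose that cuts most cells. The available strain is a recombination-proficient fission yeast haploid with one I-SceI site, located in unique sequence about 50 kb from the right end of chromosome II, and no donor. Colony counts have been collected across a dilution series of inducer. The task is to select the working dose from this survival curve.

Choose the dose from loss of a marker distal to the site, validated by early qPCR across the cut. Survival can stay near 100% despite complete cutting, because cells discard the dispensable tip, degrade some 20 kb inward to a repeat, and recombine to gain a new end. Seeking a lethal dose would therefore drive induction needlessly high. Induce without marker selection, recover without inducer, replica-plate, subtract background loss, and confirm by PCR. Take the lowest dose at which most colonies lose the marker. Reserve survival curves for validated lethal internal sites.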